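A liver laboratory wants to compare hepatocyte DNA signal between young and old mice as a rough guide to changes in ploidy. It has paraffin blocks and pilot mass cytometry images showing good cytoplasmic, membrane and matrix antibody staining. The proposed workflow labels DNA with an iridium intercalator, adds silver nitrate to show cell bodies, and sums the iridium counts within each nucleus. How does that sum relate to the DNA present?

Ideally, iridium counts are I = kD, where D is DNA in the section and k is the staining and detection yield. Subsequent silver nitrate, even at 10 µM, can deposit flakes containing both metals, giving I = kD + F. The flake contribution F then masquerades as extra DNA. Discarding silver measurements changes nothing in this equation, and F has no established size to subtract. Therefore, prevent it by omitting silver. Outline cells by averaging the structural antibody channels, each scaled from zero to one, and verify iridium against histone H3.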